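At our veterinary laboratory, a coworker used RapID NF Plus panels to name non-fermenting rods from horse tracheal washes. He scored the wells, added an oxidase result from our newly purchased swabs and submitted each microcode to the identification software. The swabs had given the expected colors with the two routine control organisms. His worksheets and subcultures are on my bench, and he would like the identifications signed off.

Before signing, I want to know how those swabs behave with *Stenotrophomonas maltophilia*, which can turn up in equine airways. Its oxidase result may depend on the brand, even when routine controls look perfect. In MicroScan, a positive entry is enough to turn it into a different non-fermenter on the report. That evidence is narrow, but RapID also codes oxidase, so we should check here.

The main task is to gather confirmed *S. maltophilia* isolates, aiming for ten or more because a lone strain may show nothing. He should test them and the controls with the swabs and a competing product, sampling the same overnight blood agar growth and timing each test as directed. Whichever gets the controls right and reads the species negative will decide disputed entries.

If the swabs give unexpected positives, every swab-positive case isolate needs the competing test. Another identical swab would carry the same bias. He should log both readings, accept positives shared by both products and resubmit any corrected microcodes with the well scores left alone. The worksheets should show brands, lots and any changed names.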